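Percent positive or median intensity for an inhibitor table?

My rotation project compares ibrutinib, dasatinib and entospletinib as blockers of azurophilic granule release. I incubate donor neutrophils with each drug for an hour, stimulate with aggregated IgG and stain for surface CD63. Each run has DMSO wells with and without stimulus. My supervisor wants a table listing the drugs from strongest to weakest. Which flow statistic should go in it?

Report both, but sort the table by released myeloperoxidase (MPO). Neither flow statistic distinguishes granule CD63 from CD63 delivered by other vesicles. Depending on the pathway hit, a complete block of MPO release can look like a half block by flow. That has not been widely tested, so see whether the readouts agree for your drugs.

Add a well without IgG for every drug, with matching cell numbers and timing. Interfering with kinases can depress resting CD63, although an hour's exposure may do less than a knockout.

Pilot the stimulus, as MPO may increase just twofold. Then chill and spin each plate, and test the supernatants by ELISA, starting around 1:40. Stain the pellets for CD63, a neutrophil marker and viability. Omit toxic doses, which cause MPO leakage.

For each readout in each run, let Δ be stimulated minus unstimulated under the same treatment. Percent inhibition is 100 × (1 − Δdrug / ΔDMSO). Average at least three independent runs, and list drugs as tied when their MPO values differ only within noise.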